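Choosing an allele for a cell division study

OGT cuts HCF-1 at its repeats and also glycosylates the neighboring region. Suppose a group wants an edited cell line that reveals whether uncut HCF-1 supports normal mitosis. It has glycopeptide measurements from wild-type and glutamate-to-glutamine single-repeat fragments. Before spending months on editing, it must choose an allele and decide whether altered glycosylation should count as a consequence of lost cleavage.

Block cleavage by disabling docking, and confirm the outcome by deleting the repeat. In the fragment, substitute alanine for repeat threonines 17, 19, 21 and 22, preserving glutamate 10. Verify that neither construct is cut, then compare their upstream glycoform proportions with wild type. If they agree, take the docking allele forward.

Even glutamine at the cleavage site depresses glycosylation, probably because OGT becomes stuck there. A resulting mitotic defect could be wrongly blamed on lost cleavage. Support comes only from overexpressed fragments, so recheck glycosylation in the full-length protein with every repeat altered.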